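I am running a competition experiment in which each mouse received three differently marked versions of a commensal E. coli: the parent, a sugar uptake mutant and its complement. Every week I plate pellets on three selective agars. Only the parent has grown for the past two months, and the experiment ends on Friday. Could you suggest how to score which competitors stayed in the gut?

Score them from gut contents, because pellets measure shedding. A strain missing from feces for two months can remain inside, sometimes at 10 to 100 times the fecal detection limit, and your complement could even match the parent there.

On Friday, take a last pellet and necropsy every mouse. Collect proximal small intestinal, ileal, cecal and colonic contents separately. Weigh, homogenize, dilute and plate each on all three agars, then compare CFU/g within segments. Evidence for such hidden carriage is limited, so check each mouse against its own pellet and verify unexpected colonies.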